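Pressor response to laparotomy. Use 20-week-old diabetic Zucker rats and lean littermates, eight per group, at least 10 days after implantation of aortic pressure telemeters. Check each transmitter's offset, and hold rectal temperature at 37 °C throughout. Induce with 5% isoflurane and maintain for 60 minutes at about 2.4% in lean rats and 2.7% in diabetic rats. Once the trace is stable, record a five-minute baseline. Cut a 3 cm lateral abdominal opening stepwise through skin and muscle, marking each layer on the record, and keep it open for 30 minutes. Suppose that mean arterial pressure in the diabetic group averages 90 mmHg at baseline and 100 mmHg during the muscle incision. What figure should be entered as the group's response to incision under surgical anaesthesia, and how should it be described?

We start with the subtraction: 100 minus 90 gives 10 mmHg, or about 11% of baseline. A constant transmitter offset cancels. Before labelling that rise, we should ask whether the rats were simply too lightly anaesthetised.

The isoflurane concentration that prevents movement in half of rats, one MAC, is roughly 1.3–1.5%. Beside that, our 2.7% is about 1.8–2.1 MAC. These animals would need nearly twice the usual requirement to be near the movement threshold, which is implausible. Could uptake lag behind the dial? Fat fills over hours, but the brain follows alveolar concentration within a few minutes, and we induce at 5% and wait for a stable trace. Sympathetic reflexes can also persist at depths that abolish movement, so a small rise does not imply underdosing.

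If anything, we are deep enough for isoflurane to lower baseline pressure and blunt the reflex. That is part of the condition we set out to measure, although the roughly 0.2 MAC difference between groups should be stated when we compare them.

We enter +10 mmHg (about +11%) and describe it as a modest pressor response to muscle incision under surgical anaesthesia with about 2.7% isoflurane, with mean arterial pressure rising from an anaesthetised baseline of 90 mmHg to 100 mmHg.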